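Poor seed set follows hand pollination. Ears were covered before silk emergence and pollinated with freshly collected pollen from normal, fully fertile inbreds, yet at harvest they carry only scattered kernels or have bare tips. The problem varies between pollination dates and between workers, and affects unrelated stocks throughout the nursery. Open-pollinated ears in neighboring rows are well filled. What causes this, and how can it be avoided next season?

The likeliest cause is pollen dying between collection and application, with silk timing accounting for the bare tips. Well-filled open-pollinated ears and variation among workers point to technique, since exposed silks get fresh pollen for days while a bagged ear gets one chance.

1. Dead or damp pollen gives scattered kernels. Maize pollen can die within minutes in a hot bag, and it bursts when wet. Bag shedding tassels the previous afternoon, collect once the dew has dried and fresh anthers open, and use it within about 10 minutes, keeping it shaded. Discard clumped pollen, and aim to finish before temperatures reach 32 °C.

2. Pollinating too early leaves bare tips, because tip silks emerge last. When silks have been showing for a day or two, cut them back with about 2 cm of husk, avoiding the cob, and replace the bag. Pollinate the even brush the next morning, and repeat a day or two later for valuable ears.

3. Too little pollen or uneven coverage gives patchy set. Use tassels in mid-shed, dust the entire brush, and avoid stretching one collection over many ears.

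4. Old or damaged silks set poorly. Check shoots daily, pollinate within about five days of silking, and leave room in the bag for growth.

To separate these now, sort this year's ears by worker, date and pattern, and compare them with weather records. Scattered set on hot or wet days implicates pollen, while full bases with bare tips implicate timing.

Early next season, have each worker pollinate five ears immediately and five after their usual delay, using the same pollen source. Check a few silks two or three days later, since fertilized ones stop growing and begin to wilt. If they are still lengthening, pollinate again. Write the time and initials on every bag, and plant males on two or three dates a week apart so that failed crosses can be repeated.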